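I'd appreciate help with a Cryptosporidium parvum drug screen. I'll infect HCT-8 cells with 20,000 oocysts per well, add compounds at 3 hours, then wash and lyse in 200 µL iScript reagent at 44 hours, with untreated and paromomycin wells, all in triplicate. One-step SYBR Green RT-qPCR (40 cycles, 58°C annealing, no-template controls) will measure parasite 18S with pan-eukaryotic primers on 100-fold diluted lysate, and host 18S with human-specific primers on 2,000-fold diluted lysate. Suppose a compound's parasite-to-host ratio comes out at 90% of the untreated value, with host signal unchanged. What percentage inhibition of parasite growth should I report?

My first instinct is to subtract 90 from 100, but that assumes the parasite reaction measures only parasite. Pan-eukaryotic 18S primers serve that purpose with purified oocysts, where no other eukaryote is present. Here I am lysing a human monolayer, so they will also amplify host 18S, and SYBR Green reports both. No-template controls won't reveal this, and dilution reduces both templates equally.

Could the host contribution be negligible? It would need to be a small fraction of the total, yet each well holds tens of thousands of human cells, each with far more ribosomes than a tiny parasite. I expect host RNA to dominate even after 44 hours.

Normalising doesn't remove it, because I am effectively calculating (parasite + host)/host. If parasites supply 10% of the untreated signal, complete killing gives exactly the 90% observed. If they supply 20%, it means 50% inhibition. A 10% change is also only about 0.15 cycles, within ordinary qPCR noise.

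So I wouldn't report any percentage inhibition from this result, since it could hide a potent compound. I would rerun the lysates with Cryptosporidium-specific 18S primers, confirm that uninfected HCT-8 lysate gives negligible signal and paromomycin gives a clear reduction, and then calculate inhibition from the new ratios.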